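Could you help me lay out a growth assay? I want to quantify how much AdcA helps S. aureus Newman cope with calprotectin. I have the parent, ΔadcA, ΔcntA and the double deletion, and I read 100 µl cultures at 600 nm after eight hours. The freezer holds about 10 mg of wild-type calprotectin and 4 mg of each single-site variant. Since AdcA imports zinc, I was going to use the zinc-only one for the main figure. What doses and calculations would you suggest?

Pairing a zinc importer with zinc-only protein is the customary choice, but it can exaggerate the very thing you want to measure. That variant no longer captures manganese or ferrous iron, and the metals left behind probably interfere with zinc acquisition through staphylopine. Your ΔadcA cells depend on that route. They may therefore struggle against the variant, despite its halved zinc capacity, while growing as well as Newman against the intact protein.

Here is what I would do.

1. Build the main figure on wild-type calprotectin. This decision matters more than anything below. The variant answers a different question, namely whether AdcA is needed while other metals stay available.
2. Prepare a single medium of 38% tryptic soy broth in buffer, with about 2 mM calcium, 1 µM added manganese and 1 µM added zinc. Do not top up manganese to make the test zinc-specific, as you could bring the same problem back.
3. Pilot the parent at 0, 120, 240, 480 and 960 µg/ml. Adjust until you cover no inhibition through strong inhibition, then run the strains together.
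4. Subtract blanks, and divide each treated reading by the same strain's untreated reading to obtain R. Plot 1 − R(mutant)/R(parent) against dose, giving each protein its own curve.
5. Spend the variants on a comparison at equal concentrations, where their nominal zinc capacities match. If ΔadcA trails only with the zinc-only protein, suspect the unbound metals.
6. If wild-type protein reveals no AdcA defect, turn to ΔcntA and the double deletion. Poorer growth of the double than of either single means the importers overlap.
7. To explore the cause, raise manganese and iron one at a time at fixed zinc and protein, and watch whether the gap grows.

Interpret that last step cautiously, because added metals may injure zinc-starved cells in other ways. The interference is unproven, and the variant effect has been examined under few conditions, so you will need to measure its size yourself.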